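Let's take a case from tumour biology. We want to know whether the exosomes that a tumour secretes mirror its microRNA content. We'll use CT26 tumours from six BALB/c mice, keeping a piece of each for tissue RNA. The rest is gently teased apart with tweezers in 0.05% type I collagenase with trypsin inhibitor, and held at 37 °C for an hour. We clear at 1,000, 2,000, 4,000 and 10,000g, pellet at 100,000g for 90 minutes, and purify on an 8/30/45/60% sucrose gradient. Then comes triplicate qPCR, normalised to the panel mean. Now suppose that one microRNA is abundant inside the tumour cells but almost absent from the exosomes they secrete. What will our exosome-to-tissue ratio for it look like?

We expect a ratio well below one. The microRNA makes up a large share of the tissue panel and a tiny share of the exosome panel, so after normalisation it should stand out as depleted.

We might wonder whether teasing the tumour apart spoils this. Some cells will break, and their internal vesicles could join our preparation. To erase the depletion, however, that material would have to carry the microRNA, survive purification and supply most of the microRNA we finally measure.

Tweezers and an hour in dilute collagenase leave most cells intact, unlike homogenisation. Whole cells, nuclei and most intact multivesicular bodies are removed by the spins up to 10,000g. If a multivesicular body bursts, its small vesicles can purify with our exosomes, but these are largely the vesicles it would have secreted, already sorted and so also poor in this microRNA. The gradient then separates our vesicles from most free RNA-protein complexes.

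Some small membrane fragments will get through and raise the floor. As a rough illustration, if material resembling whole tissue supplied a tenth of our signal, a true ratio of 0.01 would read about 0.11. We would understate the depletion, but still see it clearly.

So the obvious reading holds. Across the six mice we should find a consistently low exosome-to-tissue ratio, showing that for this microRNA the exosomes do not mirror the tumour.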